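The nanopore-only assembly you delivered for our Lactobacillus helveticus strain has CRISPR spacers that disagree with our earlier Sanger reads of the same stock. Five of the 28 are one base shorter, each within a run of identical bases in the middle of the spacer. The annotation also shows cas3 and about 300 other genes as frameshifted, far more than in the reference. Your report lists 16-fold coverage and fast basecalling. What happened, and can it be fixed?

These are almost certainly errors in the assembly we delivered, and they can be fixed. Nanopore sequencing has difficulty counting identical consecutive bases, and fast basecalling at 16-fold coverage leaves many runs one base short. That explains both the shortened spacers and the excess frameshifts. We're sorry, as those settings were inadequate for reliable gene annotation. Please trust your Sanger reads, and don't design guides from this assembly or conclude that cas3 is broken.

The first step is for us to check whether the raw POD5 or FAST5 files are available. If so, they can be basecalled again with Dorado's super-accuracy model, reassembled with Flye, polished with the matching Medaka model and reannotated. This needs no new DNA and should remove many errors, although some will probably remain at this depth.

For a dependable final genome, I would add about 50-fold paired-end Illumina coverage from the same stock and polish with Polypolish followed by Pypolca. Short reads resolve these runs well, and this works even without the raw nanopore files. Alternatively, new nanopore sequencing to 60- to 100-fold coverage, using R10.4.1 chemistry and super-accuracy calling, is better if the assembly is also fragmented around this species' many insertion sequences. The longest homopolymers may still need short reads.

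To verify the repair, check that all 28 spacers match your Sanger reads and that the frameshift count falls to near the reference's, with both genomes annotated by the same pipeline. It won't reach zero, because L. helveticus carries many real pseudogenes. If cas3 matters to your next experiment, PCR and Sanger sequencing across the apparent frameshift will settle it within days.

Please send us your order number and Sanger traces so that we can locate the run and check the revised assembly against them.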